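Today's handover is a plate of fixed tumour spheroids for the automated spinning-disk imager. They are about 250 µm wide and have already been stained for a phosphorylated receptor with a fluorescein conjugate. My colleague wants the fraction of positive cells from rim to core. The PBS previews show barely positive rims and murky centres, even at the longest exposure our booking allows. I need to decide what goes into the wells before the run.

Seeing the cores calls for index matching, and my first thought was RIMS. That is a poor default with so little brightness to spare. Fluorescein is a xanthene, a dye family dimmed by iohexol and its iodinated relatives, and RIMS carries 80-88% w/v of it. More iohexol means less light, so borderline cells could be scored negative. I doubt antifade would rescue them, since faster bleaching does not seem to be responsible.

I want less iohexol, with something else making up the index. I will prepare 10 mL of aqueous OPTIClear from 3.2 g iohexol, 2.05 mL thiodiethanol and 2.0 g N-methylglucamine, setting pH 7-8 with HCl before topping up. Washed spheroids get at least three times their volume for six hours at 37 °C with gentle shaking. I will image straight away in that liquid and switch back to PBS afterwards.

I should still expect some loss, and experience with brain may not transfer to spheroids. First I will try both media on spare wells, comparing background-subtracted rim intensity with its PBS value at unchanged settings and checking that the cores are readable.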